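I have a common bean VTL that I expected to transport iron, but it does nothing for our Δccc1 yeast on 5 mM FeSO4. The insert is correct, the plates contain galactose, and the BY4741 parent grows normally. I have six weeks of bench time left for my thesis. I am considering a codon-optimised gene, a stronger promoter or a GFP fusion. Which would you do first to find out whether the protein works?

I would postpone all three and send for DY150 Δccc1 and its parent today. The same VTL construct can fail in BY4741 yet restore some growth in DY150, a W303-derived strain. You could therefore spend six weeks rebuilding a plasmid that was fine.

When the strains arrive, put empty vector into both. Give separate batches of the mutant your existing construct and Arabidopsis VIT1, and borrow a complementing VTL as a further control if you can. Spot fivefold dilutions onto selective galactose plates with and without your usual iron dose. All should grow without the supplement, while iron should hold back the vector-only mutant and spare the positive controls. Any consistent advantage over that mutant counts as rescue.

If the bean gene fails there as well, use the remaining weeks for milder iron doses and the GFP fusion, to check accumulation and localisation. The basis for preferring DY150 is slim, so only this retest will show whether it helps your protein. Should time run out first, name BY4741 in the thesis and explain that possible background dependence leaves the negative unresolved.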